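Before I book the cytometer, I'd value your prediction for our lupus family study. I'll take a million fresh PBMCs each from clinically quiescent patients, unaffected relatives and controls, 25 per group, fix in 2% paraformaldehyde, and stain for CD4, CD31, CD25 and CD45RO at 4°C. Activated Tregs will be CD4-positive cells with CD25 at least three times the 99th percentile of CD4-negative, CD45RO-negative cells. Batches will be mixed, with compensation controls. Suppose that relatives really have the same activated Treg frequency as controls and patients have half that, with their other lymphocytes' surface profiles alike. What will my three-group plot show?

Let's start with the counts. A million PBMCs gives us roughly 300,000 to 400,000 CD4 T cells, and we might acquire 100,000 after losses. If activated Tregs are around 1 to 2% of those, we collect 1,000 to 2,000 events in controls and half as many in patients. Counting error is then about 2 to 5%, small beside a twofold difference, even in somewhat lymphopenic patients.

Next, could activated conventional T cells fill the gate? They do express CD25, but in blood most are dim or intermediate, and our cutoff selects the bright extreme. We are also supposing that the other lymphocytes look alike across groups, so patients have no extra supply. Say true frequencies are 2% and 1%, and contaminants add 0.2 points to each. We read 2.2% and 1.2%, a ratio of 0.55. Just to move that ratio to 0.75, we would need contaminants as numerous as the control Tregs, which is unlikely at this brightness.

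Now, does the cutoff move between groups? The CD4-negative, CD45RO-negative reference includes some CD25-positive cells, such as B cells, which can influence its 99th percentile. A group difference there would shift our gate, but matching surface profiles removes that concern. Tens of thousands of reference events leave hundreds in the top 1%, enough for a stable threshold. Fixing first may dim CD25 and reduce how many cells clear it, so we should confirm that the antibody clone tolerates fixation, but that loss should be proportionally similar across mixed batches.

We should therefore see relatives and controls overlapping, with patients centred at about half their level, or slightly above half. As a rough example, that would be 2%, 2% and 1 to 1.2% of CD4 cells. The absolute values will depend on the gate, and individuals will overlap, but the patient reduction should be clear with 25 per group.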